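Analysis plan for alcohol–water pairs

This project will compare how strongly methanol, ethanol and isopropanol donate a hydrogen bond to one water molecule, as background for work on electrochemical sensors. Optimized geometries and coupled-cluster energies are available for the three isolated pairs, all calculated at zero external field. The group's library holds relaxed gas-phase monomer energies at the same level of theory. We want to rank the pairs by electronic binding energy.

We will use the library monomers directly. References need recalculating when a dimer sits in an applied field, because the field also stabilizes its separate molecules and that gain would otherwise count as binding. These pairs were calculated at zero field, so the library already matches their conditions. We will calculate D = E_alcohol + E_water − E_pair, applying the same basis-set extrapolation to every term, and rank larger values as stronger binding. Differences smaller than the remaining basis-set uncertainty will be reported as unresolved.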